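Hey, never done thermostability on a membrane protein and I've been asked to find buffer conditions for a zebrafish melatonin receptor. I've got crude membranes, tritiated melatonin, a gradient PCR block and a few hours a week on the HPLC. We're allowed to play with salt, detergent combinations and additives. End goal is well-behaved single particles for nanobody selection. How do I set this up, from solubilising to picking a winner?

Screen by how much radioligand binding survives heating, and save the HPLC for finalists.

1. Confirm specific binding in membranes, using 10 µM cold melatonin for background.
2. Solubilise at 3 to 5 mg/mL in 1% DDM/0.2% CHS, 50 mM HEPES pH 7.5, 150 mM NaCl and protease inhibitors for an hour at 4 °C. Spin at 100,000 g for 30 minutes.
3. Equilibrate with tritiated melatonin at five to ten times Kd. Heat 50 µL aliquots for 30 minutes across roughly 20 to 60 °C, keeping a control on ice.
4. Chill, remove free ligand quickly on cold desalting spin columns, and count. The midpoint of binding loss is your apparent Tm.
5. Screen in duplicate at that temperature, each condition against its own unheated control. Compare DDM, LMNG and GDN, alone and mixed, with and without CHS. Then try 50 to 500 mM NaCl, 10% glycerol and lipids. High sodium can weaken agonist binding, so watch the unheated counts.
6. Combine the best, repeat full curves, and run the top few by SEC, fresh and after 48 hours. Crude extracts need GFP or a fluorescent tag probe; otherwise purify a little first.

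If none gives active monomers, try extracting in 0.25% Fos-choline-14/0.1% CHAPS with CHS, then purifying in 0.1% of each detergent. A little CHAPS can preserve binding, but an excess favours oligomers that still bind, so keep Fos-choline at least equal by weight. It may not suit your receptor, so check binding in the monomer peak.

Pick the condition with good recovery and a lasting symmetrical monomer peak, even if its Tm is slightly lower. Confirm it on purified receptor under your selection conditions, with ligand present throughout.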